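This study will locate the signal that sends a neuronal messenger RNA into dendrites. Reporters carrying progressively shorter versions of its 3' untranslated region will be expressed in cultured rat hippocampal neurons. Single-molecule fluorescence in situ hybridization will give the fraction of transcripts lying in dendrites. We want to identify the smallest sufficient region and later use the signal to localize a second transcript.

The boundary will be defined by the shortest reporter that localizes, regardless of how many longer reporters fail. Consecutive failures will not end the series. In a retroviral RNA stability element in chicken cells, shallow 3' deletions reduce activity while deeper ones restore it. Whether dendritic signals behave similarly is an open question, which the following constructs will address for ours.

Beyond any truncation that fails to localize, we will make two or three more, with one removing all of the neighbouring predicted structure. Each will be imaged in independent cultures together with full-length and no-signal reporters. The threshold for localization will be fixed from those controls before the truncations are scored.

If a deeper cut localizes, we will move the boundary inward and classify the deleted region as dispensable in this reporter. Otherwise, the last localizing construct will provide a working boundary, and we will test a length-matched scramble before claiming a sequence requirement.

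The retroviral core also fails at another position where its full element works. Our second transcript will therefore receive the signal with both flanks intact.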